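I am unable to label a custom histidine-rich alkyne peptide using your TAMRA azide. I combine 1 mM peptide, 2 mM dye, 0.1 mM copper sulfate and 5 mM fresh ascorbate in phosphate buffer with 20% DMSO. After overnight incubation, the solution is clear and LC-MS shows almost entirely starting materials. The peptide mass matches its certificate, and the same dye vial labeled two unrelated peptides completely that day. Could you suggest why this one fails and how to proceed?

The peptide is most likely sequestering the copper. Histidine-rich sequences bind it strongly, and you have ten times more peptide than copper, leaving little for catalysis. Your two successful labelings show that the dye is fine.

I would try 0.5 mM peptide, 1 mM dye and 2 mM copper sulfate premixed with 10 mM THPTA or BTTAA, adding 10 mM fresh sodium ascorbate last. Keep the DMSO, but use 100 mM HEPES at pH 7 to avoid precipitating copper phosphate. Degas, cap and check after one hour. Avoid running overnight, since copper, ascorbate and air oxidize histidine, giving +16 Da products. Quench with excess EDTA before LC-MS and purification to strip bound copper.

If conversion remains low, raise the copper and ligand together, or preincubate the peptide with a few equivalents of zinc sulfate to occupy its binding sites.

To confirm the cause, repeat one successful labeling under your original conditions with 1 mM of this peptide added. If that also stalls, the peptide is poisoning the catalyst. If it proceeds, the alkyne may be buried by aggregation, so try 50% or more DMSO and gentle warming.

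Should neither approach work, have the peptide remade with DBCO or BCN, which will react with the same TAMRA azide without copper.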